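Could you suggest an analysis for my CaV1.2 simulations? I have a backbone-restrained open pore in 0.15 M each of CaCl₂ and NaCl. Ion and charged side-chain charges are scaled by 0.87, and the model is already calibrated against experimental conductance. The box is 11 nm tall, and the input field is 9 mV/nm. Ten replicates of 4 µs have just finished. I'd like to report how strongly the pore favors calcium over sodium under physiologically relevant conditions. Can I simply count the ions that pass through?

Most people would count the crossings of each ion and divide, and that is the right approach for your runs.

Such a ratio can mislead when the voltage has been raised to collect events faster. Selectivity depends on resident calcium blocking sodium, and near 200 mV a similar model can lose nearly all its preference. Your effective voltage is the scaling factor times the field times the box height, or 0.87 × 9 × 11, which gives about 86 mV. That is within the recommended range of about 100 mV or less, so go ahead as follows.

1. Discard the start of each replicate, until filter occupancy has settled, and add up the remaining time, t.

2. Count a crossing only when an ion travels through the whole pore from one bath to the other. Exclude jumps across the periodic boundary, and subtract any reverse crossings when calculating current.

3. Inspect the counts by replicate to see whether one run dominates, and then pool them.

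4. Divide the calcium count by the sodium count. Your concentrations are equal, so no concentration adjustment is needed.

5. Calculate each conductance as Nq/(tV), where N is the net count, V is 0.086 V and q is the unscaled charge, 2e for calcium or e for sodium.

6. Find an exact binomial 95% interval for the fraction p of crossings made by calcium, and convert each limit to a ratio with p/(1 − p). A handful of sodium events leaves the ratio uncertain by roughly threefold either way. If there are none, report a lower bound.

7. If the interval is too wide for your purpose, add replicates with the same settings.

Report the result as the crossing ratio of this modeled open state at 86 mV, together with the raw counts, the analyzed time and the salt concentrations.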